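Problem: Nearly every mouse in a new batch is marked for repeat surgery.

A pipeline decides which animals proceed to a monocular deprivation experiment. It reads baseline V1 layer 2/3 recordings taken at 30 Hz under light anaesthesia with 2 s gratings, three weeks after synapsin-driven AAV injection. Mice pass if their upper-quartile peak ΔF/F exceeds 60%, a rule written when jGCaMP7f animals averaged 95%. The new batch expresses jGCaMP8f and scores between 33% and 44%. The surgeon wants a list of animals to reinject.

A list drawn from those flags would send probably healthy, well-injected mice back to surgery. Despite its larger single-spike signal, jGCaMP8f reaches only about 0.4 times the jGCaMP7f peak under these conditions. Frames at 30 Hz miss short peaks, and less signal probably accumulates during bursts.

Suspend the 60% rule. Confirm that neuropil subtraction, baseline window, trial count and cell inclusion match the older analysis, then recalculate the expected score: 95% × 0.4 = 38%. The batch lies around that value, so amplitude gives no reason to reinject.

Build a replacement cutoff from per-animal scores of healthy jGCaMP8f mice whose expression you have verified. The factor is approximate and thinly supported, so it cannot supply a pass limit by itself. Remove any fixed amplitude floor for cells as well, and test for an evoked increase with one-way ANOVA at P < 0.01.

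Give each indicator its own gate. The corresponding factors are about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, and all need remeasuring if the stimulus, frame rate or preparation changes.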